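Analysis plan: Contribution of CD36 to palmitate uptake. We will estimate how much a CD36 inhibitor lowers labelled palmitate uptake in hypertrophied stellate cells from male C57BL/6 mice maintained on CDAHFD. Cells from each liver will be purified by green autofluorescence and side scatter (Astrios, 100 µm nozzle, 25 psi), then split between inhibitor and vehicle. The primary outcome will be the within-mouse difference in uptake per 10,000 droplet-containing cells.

This outcome depends on how many sorted cells really contain discrete droplets, which green purity cannot reveal. The highest-scatter events mainly produce opaque cells, so selecting for granularity would leave only around 25% intact, against around 50% at intermediate scatter. We will therefore score a pilot sample of each band microscopically before assigning wells. Intact counts will provide the denominator, with the opaque fraction reported alongside because those cells, though likely damaged, may take up label. We will assay the intermediate band if it is distinctly more intact, and otherwise all bright cells.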